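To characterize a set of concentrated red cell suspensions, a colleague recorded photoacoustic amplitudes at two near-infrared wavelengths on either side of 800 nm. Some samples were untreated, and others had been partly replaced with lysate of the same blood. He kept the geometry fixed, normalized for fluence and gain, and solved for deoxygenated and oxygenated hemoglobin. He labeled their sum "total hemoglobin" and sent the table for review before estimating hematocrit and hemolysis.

Reported as it stands, the table would imply that hemoglobin disappears when cells break. In concentrated blood, that sum declines approximately in proportion to lysis even when every bit of hemoglobin remains. It should be labeled apparent hemoglobin, T, and interpreted as a measure of intact cells.

He should take T0 and a centrifuged hematocrit, H0, from each donor's untreated sample. H0·T/T0 then estimates intact hematocrit, and 1 − T/T0 estimates hemolysis. The matching reference is essential, since blood that started with fewer cells also reads low. Saturation cannot substitute for T, because a loss common to both wavelengths mostly cancels there.

Next, he should fit these estimates against known mixtures spanning 0–30% lysis and correct any unknowns, as the simple formula tends to run high toward the upper end. A separate hemoglobin assay will rule out losses with discarded debris, and replicates will set the detection limit. The relationship has been tested only narrowly and in vitro, so he should also confirm his hematocrits by spinning.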